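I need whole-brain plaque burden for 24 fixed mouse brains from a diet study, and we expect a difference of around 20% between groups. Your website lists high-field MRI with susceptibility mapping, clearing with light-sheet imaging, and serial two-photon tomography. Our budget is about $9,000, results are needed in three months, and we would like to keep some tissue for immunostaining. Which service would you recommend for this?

We recommend clearing with light-sheet imaging on one hemisphere per mouse. It resolves individual plaques across all regions and leaves the other half for immunostaining. Burden is generally symmetric, so you lose little.

MRI misses most plaques and could easily miss a 20% difference. Serial two-photon tomography is a good alternative if your tissue clears poorly, but is usually slower and costlier.

1. Request a quote covering labeling, imaging and atlas-based analysis. Your budget allows $375 per brain.
2. Store the brains at 4 °C in PBS with 0.02% sodium azide, and send the same side from each, coded for blinding, with the model, age and fixation history.
3. Allow three to four weeks to pilot two hemispheres. A small amyloid dye is economical for compact plaques, while antibodies are better if diffuse deposits matter.
4. Allow five weeks for the rest, mixing diet groups within batches, and three for analysis. Make percent plaque volume your primary outcome.

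With 12 mice per group, you have 80% power to detect a 20% difference only if the standard deviation is about 17% of the mean or less. Plaque burden often varies more, so check any earlier data and account for sex.

If the quote exceeds your budget, keep all 24 animals and switch to staining every sixth section with slide scanning.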